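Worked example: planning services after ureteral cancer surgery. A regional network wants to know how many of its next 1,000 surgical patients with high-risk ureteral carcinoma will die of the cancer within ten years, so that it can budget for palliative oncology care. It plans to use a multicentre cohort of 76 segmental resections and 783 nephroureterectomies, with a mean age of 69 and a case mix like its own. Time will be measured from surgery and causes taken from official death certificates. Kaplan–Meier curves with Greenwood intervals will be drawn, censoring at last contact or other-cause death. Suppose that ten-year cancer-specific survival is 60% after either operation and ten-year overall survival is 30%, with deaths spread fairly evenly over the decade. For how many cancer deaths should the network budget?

The tempting calculation is 40% of 1,000, or 400 deaths, so I need to check what that 40% means. Kaplan–Meier treats someone censored as still able to die of the cancer later. That is reasonable for a patient lost to contact, but not for one who has died of a stroke. The curve therefore estimates cancer mortality in a world without other causes of death, whereas the network needs actual deaths.

Is competing mortality large enough to matter? Overall survival of 30% is the product of 60% cancer-specific survival and 50% survival from other causes, so other causes are actually the larger hazard. Treating the rates as roughly constant, I get about 0.051 per year for cancer and 0.069 for everything else. Cancer then accounts for about 42% of the 700 deaths, or just under 300. Timing could move this, since very early cancer deaths would push the count towards 400, but the deaths here are spread fairly evenly. Greenwood intervals would not reveal the problem, because they only describe the precision of the wrong quantity.

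I also wonder about death certificates, which can misattribute deaths in older patients. To restore a figure of 400, however, about a quarter of true cancer deaths would have to be recorded as something else, with no errors in the opposite direction. Nothing here suggests misclassification on that scale.

I would budget for about 300 cancer deaths per 1,000 patients over ten years, alongside roughly 400 deaths from other causes and 300 survivors. Using 400 would overstate the need by about a third. For the final figure and its interval, I would calculate the Aalen–Johansen cumulative incidence from the cohort, treating other-cause death as a competing event.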